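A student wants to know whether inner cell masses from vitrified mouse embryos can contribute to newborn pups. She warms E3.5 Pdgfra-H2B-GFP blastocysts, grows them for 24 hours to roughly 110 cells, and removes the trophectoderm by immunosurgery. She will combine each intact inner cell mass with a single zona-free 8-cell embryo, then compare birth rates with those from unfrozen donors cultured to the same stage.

**1. What must she control when joining each pair?**

She must place the donor's primitive endoderm against the host and leave its epiblast facing away. Working in M2 with 300 µg/ml phytohaemagglutinin, she should find the GFP-positive layer under fluorescence, turn it towards the blastomeres, and push gently until they adhere. She then rinses in M2, moves the pair to KSOM under oil, and checks that it has not shifted.

**2. Why would chance contact spoil her comparison?**

A donor this late cannot make trophectoderm and depends on being enclosed by the host. Endoderm that starts on the outside remains there in place of trophectoderm, and such embryos fail to reach term. Both groups would lose embryos unnecessarily, and a chance excess of backward pairs could be mistaken for vitrification damage.

**3. Would good cavitation and implantation rates reassure her?**

They should not, because backward pairs achieve both. She should treat surface GFP as failure and stain a pilot from each group for CDX2, looking for unbroken trophectoderm around all donor cells.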